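A chemist grafting polymer onto dissolved cellulose would naturally assume that thorough washing removes whatever is unattached. But crosslinked polymer particles get caught in the cellulose as it precipitates, and no wash dissolves them. The infrared spectrum then reports them as graft.

A seaweed analyst may likewise trust calcium chloride to bring down only alginate. From a mild extract it also collects other material, including fucose-rich polysaccharide, so the pellet's weight greatly exaggerates the yield. In each case, an imperfect separation feeds a measurement that can't tell the survivors apart.

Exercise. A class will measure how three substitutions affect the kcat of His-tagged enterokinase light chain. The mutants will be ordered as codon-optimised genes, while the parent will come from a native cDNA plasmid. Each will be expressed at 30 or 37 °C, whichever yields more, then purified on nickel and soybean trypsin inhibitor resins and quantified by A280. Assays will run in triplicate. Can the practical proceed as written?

Solution. The plan equates what is retained with what is wanted, which overcounts whenever the selection is loose. Inhibitor resin, like washing or calcium, may leave a mixture, because binding doesn't prove full activity. A280, like the spectrum or balance, counts it all. Dividing Vmax by this total understates kcat, perhaps differently for each construct, and students would ascribe the differences to side chains.

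The practical needs changing. The same enterokinase sequence can differ severalfold in apparent kcat with gene version and expression temperature, even after both columns. Misfolding is the probable reason, and the higher-yielding condition often gives the lower value. Put all four proteins in one coding background. Purify the parent from both temperatures, choose by specific activity, and keep that temperature, host and induction throughout. Scale up low producers and replicate whole preparations.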